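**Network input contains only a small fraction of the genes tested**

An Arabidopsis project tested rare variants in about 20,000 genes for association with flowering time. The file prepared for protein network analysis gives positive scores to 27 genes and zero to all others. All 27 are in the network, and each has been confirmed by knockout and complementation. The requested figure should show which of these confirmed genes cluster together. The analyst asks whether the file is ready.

Run HotNet2 on the file as it stands, and report the clusters at all four δ thresholds, listing unclustered genes alongside them.

A list needs widening when you are trying to discover genes from underpowered p-values, because a strict cutoff excludes causal candidates that diffusion cannot recover. The remedy there is to heat genes with a false discovery rate below 0.5, or the top 20 if fewer qualify.

This figure concerns only genes already confirmed at the bench, so no uncertain ranking needs cutting. Twenty-seven is enough to run, and the zeros are appropriate.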